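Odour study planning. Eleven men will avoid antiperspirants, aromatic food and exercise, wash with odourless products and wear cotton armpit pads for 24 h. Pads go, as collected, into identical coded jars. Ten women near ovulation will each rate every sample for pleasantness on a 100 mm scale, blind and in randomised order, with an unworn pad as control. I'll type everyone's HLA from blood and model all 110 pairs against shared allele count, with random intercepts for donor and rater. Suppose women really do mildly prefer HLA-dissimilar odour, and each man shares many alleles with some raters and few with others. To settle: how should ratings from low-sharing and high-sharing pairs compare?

Low-sharing pairs should receive somewhat higher pleasantness ratings on average than high-sharing pairs, giving a negative slope against shared allele count. The two sets of ratings will overlap heavily because the preference is mild.

The pads are used as collected, so some men's samples will be stronger, and strong sweat tends to be rated less pleasant. Could that create or hide the slope? It would need strong samples to fall mainly among either the high-sharing or the low-sharing pairs. Here every woman rates every man, and each man is a close match for some and a poor match for others. A pungent donor therefore lowers ratings at both ends of the sharing range, and his overall level is taken up by the donor intercept. The HLA comparison rests largely on how the same odour is rated by different women, so there is no need to equalise strength. The rater intercept likewise handles women who score everything generously or harshly, while blinding and randomised order keep expectation and fatigue from tracking HLA.

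Precision is limited, since the 110 ratings come from only eleven donors and ten raters. A real but mild effect could have an interval that includes zero. I will run the model as planned and report the change in millimetres per shared allele with its confidence interval, expecting a small decline in pleasantness as sharing rises.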